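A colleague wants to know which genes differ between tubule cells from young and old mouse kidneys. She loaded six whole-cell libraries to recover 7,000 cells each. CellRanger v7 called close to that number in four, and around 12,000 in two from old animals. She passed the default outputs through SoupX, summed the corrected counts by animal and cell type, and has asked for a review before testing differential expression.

An empty droplet holds only ambient RNA, so it looks almost entirely contaminated if it is counted as a cell. Thousands of them can raise SoupX's estimate severalfold, and correction then strips real expression from good cells. Both libraries with surplus calls come from old mice, so overcorrection could pass for an effect of age.

Before testing, she should plot a histogram of log UMIs per called barcode for every library. Where surplus calls accompany a separate low peak, she should rerun `cellranger count` with `--force-cells=8400`, about 20% over expected recovery. Some of the low peak must survive, since that shows the cutoff reaches past the good cells. If none does, the number should go up.

Next she should place a threshold at each library's trough and discard the barcodes beneath it, sparing any that show markers of their own on provisional clustering. She can then recluster and repeat SoupX with the entire raw matrix. The margin has little testing behind it, so she should confirm that neighbouring caps give similar estimates before rebuilding her sums.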